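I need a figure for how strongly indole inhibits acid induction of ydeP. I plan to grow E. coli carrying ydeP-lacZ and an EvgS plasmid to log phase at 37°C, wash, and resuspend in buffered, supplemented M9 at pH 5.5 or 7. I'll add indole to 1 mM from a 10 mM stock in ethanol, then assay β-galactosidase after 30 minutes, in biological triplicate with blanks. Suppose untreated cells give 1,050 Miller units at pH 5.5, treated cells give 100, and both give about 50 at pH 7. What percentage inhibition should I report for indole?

The arithmetic starts with subtracting the pH 7 baseline. Acid induces 1,000 Miller units without treatment and 50 with it, so the treatment removes 95% of the induction. Before I assign that to indole, though, I need to look at what else went into the tube.

Reaching 1 mM from a 10 mM stock is a tenfold dilution, so the treated cells are in 10% ethanol, roughly 1.7 M. At a few tenths of a percent I would expect little trouble, but 10% largely stops E. coli growing, disrupts its membranes and impairs protein synthesis. At pH 5.5, leakier membranes also make it harder to maintain cytoplasmic pH. This assay requires a membrane sensor to signal and the cells to make new β-galactosidase within 30 minutes, so the solvent alone could plausibly remove most or all of the induction. No matched ethanol control is described.

I might take comfort from the unchanged 50 units at pH 7, but β-galactosidase is stable, and that baseline can largely be enzyme made before treatment. It would look much the same if protein synthesis had stopped completely. Blanks would not reveal the problem either. Indole may well inhibit this pathway, but these numbers cannot separate its contribution from ethanol's.

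I would not report a percentage for indole from this design, since the 95% belongs to indole plus 10% ethanol. I'd make a 500 mM stock and dilute it 1:500, giving 0.2% ethanol, with the same amount in the controls at both pH values. Simply adding a 10% ethanol control would probably leave too little induction to measure. I'd also check that an unrelated inducible reporter still responds, since indole can itself affect membrane energetics. The figure to report is then 100 × [1 − (acid-induced increase with indole ÷ acid-induced increase with vehicle)].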